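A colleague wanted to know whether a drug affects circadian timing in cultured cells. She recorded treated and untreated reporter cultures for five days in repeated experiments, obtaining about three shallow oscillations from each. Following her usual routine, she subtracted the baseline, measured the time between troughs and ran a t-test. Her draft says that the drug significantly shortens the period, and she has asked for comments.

The claim is premature. Shallow oscillations can change shape, moving troughs similarly in every replicate, so another landmark might show equally significant lengthening.

Using the same window, she should add periods from peaks, rising mean-crossings, falling mean-crossings and a damped cosine fit. She should test all five separately, permuting labels within experiments with Bonferroni correction, and show every difference. If all point toward shortening, her claim stands, with a range. If only troughs show an effect, it is tentative. If another shows significant lengthening, the draft must call the direction unresolved.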